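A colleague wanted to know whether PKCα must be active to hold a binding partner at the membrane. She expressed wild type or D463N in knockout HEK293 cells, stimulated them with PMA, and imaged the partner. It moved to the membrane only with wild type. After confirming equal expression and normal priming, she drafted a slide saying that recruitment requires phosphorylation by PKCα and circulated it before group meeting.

The slide should say that D463N failed to restore recruitment, through either lost catalysis or altered conformation. Her blots show that the protein is present and matured, but they cannot show that it adopts the shape the partner recognizes.

The most useful addition is D463H. Neither substitution supports catalysis, yet D463H retains much of wild type's regulation. It also gives up only about 100-fold in ATP affinity, against more than 1,000-fold for D463N.

She should image both mutants beside wild type and empty vector at equal abundance. She should also obtain ATP and ADP affinities by titration, then compare dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA. These checks matter because the cellular evidence rests largely on one glioma line, and results elsewhere are mixed.

The mutant that tracks wild type deserves most weight. Recruitment by D463H would make catalysis dispensable here, although this gain-of-function allele needs retesting at endogenous levels. Failure of both, with one normally regulated, would strengthen her original reading.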